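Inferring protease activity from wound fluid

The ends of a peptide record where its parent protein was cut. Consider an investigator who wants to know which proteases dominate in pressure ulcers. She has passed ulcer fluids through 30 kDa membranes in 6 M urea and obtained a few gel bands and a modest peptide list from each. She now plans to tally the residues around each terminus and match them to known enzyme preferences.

The customary analysis treats the list as representative of the fluid, yet urea-only filtrates miss many of its peptides. Each missing peptide removes evidence of cleavage, and the losses cannot be assumed to be random. An enzyme could therefore appear inactive because its products were not recovered.

Recovery must be settled first. One fluid is divided into 100 µL portions, each mixed with 300 µL of freshly made 8 M urea in 10 mM Tris, pH 7.4. The portions contain no additive, 0.05% RapiGest or 0.1% trifluoroacetic acid. They stand for half an hour at room temperature and are then filtered identically and examined by Tricine gel and undigested LC-MS/MS. Either additive can be expected to enrich the pattern, although the evidence is limited and the gain should be measured locally.

Buffers are ranked by unique peptides, because similar protein totals can conceal different numbers of cleavage products. All fluids are then prepared again in the best buffer, with replicate preparations and injections, and searched without enzyme specificity. Only these new lists should enter the tally of termini.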